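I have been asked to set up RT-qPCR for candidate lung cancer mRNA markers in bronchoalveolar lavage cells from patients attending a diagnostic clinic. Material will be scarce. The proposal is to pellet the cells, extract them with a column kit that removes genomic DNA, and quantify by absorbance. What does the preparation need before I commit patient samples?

Lavage isn't sterile, so I should think about what happens with sputum. In stable COPD sputum, bacterial DNA remains after an eliminator column, passes for RNA in absorbance readings and goes unnoticed by human controls. Small ceramic beads used with RNeasy Plus Mini remove the bacterial band on endpoint PCR. My lavage cells may benefit in the same way.

The extra step costs little. I'll take up to a million cells, add that kit's lysis buffer at the recommended volume, and vortex for 5 minutes with 0.5 and 1.0 mm ceramic beads together. Then come 1 minute at 12,000 × g, the eliminator column for the supernatant, and purification of the flow-through.

I won't economise with TRIzol, Direct-zol or TriPep, which leave DNA in sputum RNA even with beads. Nor will I plan on serial DNase, with its lost material and later Ct values.

My clearance test will be universal bacterial PCR without reverse transcription, with a prescreened polymerase, an extraction blank and a spiked RNA aliquot. I'll pilot the beads on spare lavage and bring in DNase only if samples amplify while blanks don't.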